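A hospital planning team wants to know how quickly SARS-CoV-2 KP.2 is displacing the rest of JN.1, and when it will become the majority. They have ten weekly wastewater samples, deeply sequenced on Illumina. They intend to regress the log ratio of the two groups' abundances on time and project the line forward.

The slope comes from log[p/(1 − p)], where p is KP.2's share of the pair. Reads come from genomes with extra, sometimes shared, mutations, so fitting one barcode per lineage yields p + b. The bias b varies with what circulates, distorting both slope and crossover date. Depth cannot shrink it, and bootstraps cannot reveal it.

Reducing b requires references resembling the actual genomes. Therefore, use WEPP to select haplotypes from the full mutation-annotated tree and fit their proportions. Sum these by group, confirm the groups are distinguishable, and only then regress.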